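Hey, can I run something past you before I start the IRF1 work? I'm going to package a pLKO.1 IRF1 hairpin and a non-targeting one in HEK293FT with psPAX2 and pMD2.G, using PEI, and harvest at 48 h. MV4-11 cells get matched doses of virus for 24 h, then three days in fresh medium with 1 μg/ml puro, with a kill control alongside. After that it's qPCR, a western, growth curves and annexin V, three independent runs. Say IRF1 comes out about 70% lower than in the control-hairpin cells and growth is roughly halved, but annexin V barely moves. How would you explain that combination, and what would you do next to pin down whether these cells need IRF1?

Most likely, lowering IRF1 slows proliferation without causing much apoptosis, through slower cycling or differentiation. Lentivirus could nudge IRF1 through interferon signalling, but both arms get matched doses, and any brief response should largely fade during the three days after washout. Your 70% drop against the control hairpin is therefore a fair measure of knockdown.

Next, I'd run EdU with DNA content to locate the slowdown, and check CD11b, CD14 and morphology for differentiation. To establish dependence, reproduce the effect with a second hairpin or CRISPR, then rescue it with hairpin-resistant IRF1. Rescue would show that these cells need IRF1 for normal growth, while a full knockout would test whether the remaining 30% keeps them alive.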